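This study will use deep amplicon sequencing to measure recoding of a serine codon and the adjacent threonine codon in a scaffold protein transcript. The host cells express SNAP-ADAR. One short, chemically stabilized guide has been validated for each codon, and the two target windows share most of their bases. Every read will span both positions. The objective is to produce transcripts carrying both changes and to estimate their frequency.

The primary condition will receive both guides in a single transfection, each at its validated dose. Guides of this kind are thought to release their target after editing, so shared bases need not cause competition. Starting with sequential delivery or a dual-site guide would add handling and validation without an established benefit.

Because that reasoning rests on narrow evidence, controls will contain each guide by itself and each guide brought to the same total dose as the pair with a distant, enzyme-recruiting guide. Complementary DNA will sequester residual guides before reverse transcription.

Site yields p and q will be calculated from read counts as G/(A+G). The doubly edited fraction will be the number of reads with G at both sites divided by all reads covering both. It will be reported beside pq, the value expected under independence.

The mixture will be adopted if its site yields are comparable to those of the dose-matched controls. A deficit with any partner will prompt dose titration for limiting enzyme or delivery. Only a deficit restricted to the overlapping pair will trigger staggering or redesign.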